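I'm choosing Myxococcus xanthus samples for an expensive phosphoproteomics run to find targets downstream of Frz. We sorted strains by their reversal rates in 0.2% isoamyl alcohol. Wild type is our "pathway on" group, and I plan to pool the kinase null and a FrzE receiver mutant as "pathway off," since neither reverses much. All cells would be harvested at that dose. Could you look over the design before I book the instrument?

Keep those two mutants separate, because they may lie at opposite extremes of signaling. The FrzE receiver is inhibitory. Without it, cells reverse more than wild type at low doses and nearly stop at doses like yours, apparently from over-signaling. Pooling could blur the very differences you want to find.

Settle the labels first. Measure reversals in all three strains from zero to 0.2%, with several points around half the wild-type plateau dose, and find where the receiver mutant drops below wild type. Most importantly, remove the amplifier FrzZ from that mutant and retest at 0.2%. A return to roughly the FrzZ single mutant's moderate rate indicates excess signal. A pathway that was truly off would stay off.

Also check that hyperactive FrzCD reproduces the collapse in the receiver mutant without alcohol. For each rate, film every 15 seconds for 10 minutes or longer, and divide reversals with FrzS pole switches by time tracked.

Then harvest each genotype on both sides of the crossover. Treat "over-signaling" as provisional, since the evidence is genetic.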